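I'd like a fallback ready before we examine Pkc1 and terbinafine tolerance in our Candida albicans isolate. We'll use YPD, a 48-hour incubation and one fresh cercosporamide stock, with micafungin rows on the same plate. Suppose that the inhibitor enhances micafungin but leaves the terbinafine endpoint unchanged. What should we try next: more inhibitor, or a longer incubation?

Most people would blame a dead stock, but enhancement of micafungin would rule that out.

Both of your fallbacks keep the same two substances together. When one member of a pair works against the other, a real dependence can stay hidden, and extra dose or time needn't uncover it.

There is reason to think cercosporamide works against terbinafine. It can miss the sensitisation seen when Pkc1 is genetically impaired, and it reportedly helps hypersensitive mutants survive the drug. Whether inactivation is responsible remains unproven. You could spend weeks optimising a false negative and come away more convinced of it.

Change the inhibitor to staurosporine. Compatibility has to be settled drug by drug, and this one does enhance terbinafine. Find the highest dose between about 5 and 1,000 ng/mL that alone permits around 90% of growth, then repeat the gradient at 30°C for the same 48 hours. Compare the concentrations giving 80% inhibition, each against its own antifungal-free control. If you can borrow a hypersensitive strain, also test whether cercosporamide rescues it from terbinafine. If so, treat the original negative as uninformative and follow up the staurosporine result.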